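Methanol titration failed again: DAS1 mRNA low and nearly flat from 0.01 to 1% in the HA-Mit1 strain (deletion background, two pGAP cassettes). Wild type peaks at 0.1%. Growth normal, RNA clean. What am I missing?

Most likely I removed part of the dose response when I swapped the promoter. Native MIT1 responds to methanol concentration, whereas pGAP tends to weaken on methanol, so the flat curve is probably real. Two cassettes can supply enough Mit1 for normal growth without restoring that response, so I need the native promoter for titrations.

Alternatively, HA impairs activation. Excess Mit1 is unlikely, since even two cassettes may fall short of the induced native level. I'll first measure MIT1 and AOX1 in the existing cDNA from both strains, and blot for HA, to see whether Mit1 is low or degraded.

Then I'll compare single-copy, native-promoter HA-Mit1 with untagged Mit1 at 0, 0.01, 0.1 and 1%, sampling at about 2 hours to limit methanol depletion. If both recover the peak, it was promoter or dosage. If only untagged does, I'll move the tag.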